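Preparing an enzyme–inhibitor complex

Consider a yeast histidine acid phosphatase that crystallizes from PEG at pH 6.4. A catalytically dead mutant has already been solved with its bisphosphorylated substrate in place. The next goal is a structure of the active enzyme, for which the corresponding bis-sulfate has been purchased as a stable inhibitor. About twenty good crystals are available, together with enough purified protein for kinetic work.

The mutant structure makes it tempting to add inhibitor straight to the mother liquor. Yet a sulfated analogue may give no density where the true substrate binds, because its potency can drop some hundredfold within 2.5 pH units. The activity optimum is no safer a guide.

Begin instead with IC50 curves at a constant substrate concentration, spanning pH 6.4 to well beyond that optimum. Identify the pH of strongest inhibition, and test whether a spare crystal withstands it. If binding is already tight at 6.4, stay there.

Make the soak afresh, with enough buffer to overwhelm carryover and with inhibitor close to its solubility limit. Should the curves point to pH 3.0, a starting recipe is 0.6 M glycine, 20% PEG 3350 and 20% glycerol, applied for 10–25 minutes. For cryoprotection, raise PEG to 22% and glycerol to 30%, changing nothing else. Accept the complex only if omit density covers the complete inhibitor.

This practice rests on one enzyme, where salt removal may also have helped, so your own inhibition measurements should decide the pH.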